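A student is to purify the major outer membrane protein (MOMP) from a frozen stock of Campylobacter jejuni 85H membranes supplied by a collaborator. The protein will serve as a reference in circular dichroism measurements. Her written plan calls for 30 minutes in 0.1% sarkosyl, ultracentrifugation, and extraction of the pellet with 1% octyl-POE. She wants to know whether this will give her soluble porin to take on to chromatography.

**1. In which preparation does this type of procedure fail?**

It fails for recombinant MOMP made in E. coli. After sarkosyl, that material remains insoluble in octyl-POE, LDAO and SB3-14. The remedy there is to omit sarkosyl and extract total membranes with 5% Elugent or 1% SB3-14, rather than to assume that the protein is misfolded.

**2. Which detail decides whether she should worry?**

The source of the membranes decides it. Hers come from C. jejuni itself, and native MOMP does extract with 1% octyl-POE after the treatment she proposes. The reason the two hosts differ remains unexplained, but she does not need an explanation to use a procedure that works in hers.

**3. What should she do at the bench?**

She should follow her plan. The 30 minutes in 0.1% sarkosyl usefully removes inner membrane material, and ultracentrifugation collects the outer membrane. She should then resuspend that pellet in 1% octyl-POE, spin out the insoluble residue and take the supernatant on to chromatography.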